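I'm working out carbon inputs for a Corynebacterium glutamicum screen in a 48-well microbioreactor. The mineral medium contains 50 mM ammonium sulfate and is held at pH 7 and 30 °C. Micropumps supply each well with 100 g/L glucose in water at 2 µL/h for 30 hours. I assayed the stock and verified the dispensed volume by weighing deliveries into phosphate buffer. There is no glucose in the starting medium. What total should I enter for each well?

Multiply stock concentration by flow and duration: 0.100 mg/µL × 2 µL/h × 30 h gives 6 mg of glucose per well.

Calibration in ammonium-free buffer becomes misleading when glucose comes from standard silicone release plates. There, ammonium roughly halves measurable delivery, possibly because ammonia reacts with concentrated glucose inside the matrix. Your glucose arrives by pump, so no such matrix is involved, and the medium's ammonium does not alter the dose. Your stock assay and weighing check are sufficient. Enter 6 mg without any correction.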